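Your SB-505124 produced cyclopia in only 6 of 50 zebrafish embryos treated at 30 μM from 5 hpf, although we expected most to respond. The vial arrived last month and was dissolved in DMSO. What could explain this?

My best bet is that you treated too late. By 5 hpf, Nodal has already been inducing mesendoderm for an hour or more, so many embryos can make enough prechordal plate to separate the eyes. Start at about 3 hpf and leave the drug on through gastrulation.

The dose may also be marginal, since 40 to 50 μM is usual for a strong phenotype. Next comes poor delivery, because the compound can precipitate on dilution. Warm the stock until clear, vortex it into warm medium, and add that to drained embryos, about 25 per 5 ml. A bad stock is least likely with a new vial, but recheck the dilution and the molecular weight on the label.

To separate these, split one clutch between 30 and 50 μM, each started at 3 and 5 hpf, with matched DMSO controls. You'll get an early answer at 6 hpf, when strongly inhibited embryos lack a germ ring and shield. Next day, score narrowed eye spacing and notochord defects too, as counting only cyclopia misses partial responses.

If both early groups respond, it was timing, and if only the 50 μM groups do, it was dose. If even early 50 μM fails, make fresh stock and freeze it in single-use aliquots, or try SB-431542 at about 100 μM from cleavage stages.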